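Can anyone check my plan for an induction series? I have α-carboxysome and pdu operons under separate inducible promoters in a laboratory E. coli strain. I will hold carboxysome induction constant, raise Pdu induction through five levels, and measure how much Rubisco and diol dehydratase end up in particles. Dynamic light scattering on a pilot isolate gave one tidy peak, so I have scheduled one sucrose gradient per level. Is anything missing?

You need two purifications at every level. These compartments can be almost identical in size and still be recovered separately, so a carboxysome gradient could show no dehydratase across your whole series while the cells package plenty. Your scattering peak describes only what you recovered.

Divide each culture before lysis and follow both recipes as written. The reason for the selectivity is unknown, so a compromise recipe may not capture both.

1. Wash the carboxysome portion in TEMB (10 mM Tris-HCl pH 8.0, 1 mM EDTA, 10 mM MgCl₂, 20 mM NaHCO₃). Resuspend in TEMB with 10% CelLytic B and protease inhibitors, and sonicate for twelve 30-second bursts with 30-second rests.
2. Clarify at 12,000 × g for 10 minutes and pellet at 47,000 × g, trying 30 minutes. Resuspend in TEMB and run through 10–50% sucrose at 105,000 × g for 30 minutes. Immunoblot to find the particles, probably near 40%.
3. Wash the Pdu portion twice in 50 mM Tris-HCl pH 8.0, 500 mM KCl, 12.5 mM MgCl₂ and 1.5% 1,2-propanediol.
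4. Mix that buffer 2:3 with B-PER II. Per 400 mL of culture, use 25 mL containing 25 mg lysozyme, 2 mg DNase I, 5 mM mercaptoethanol and protease inhibitors. Shake gently for 50 minutes at room temperature.
5. Clarify at 12,000 × g for 10 minutes, pellet at 20,000 × g for 20 minutes, and wash with the buffer-detergent mixture. Resuspend in 0.2 mL of 50 mM Tris-HCl pH 8.0, 50 mM KCl, 5 mM MgCl₂ and 1% propanediol. Clear with three one-minute spins at 12,000 × g.
6. Measure both activities in both preparations. Blot for both shell families, check integrity by electron microscopy, and trace missing activity through the lysate and discards.

The evidence is limited to Salmonella, so test your host by taking single-operon strains through both routes. Add two-colour imaging of intact cells, since purification cannot rule out particles holding both cargoes.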